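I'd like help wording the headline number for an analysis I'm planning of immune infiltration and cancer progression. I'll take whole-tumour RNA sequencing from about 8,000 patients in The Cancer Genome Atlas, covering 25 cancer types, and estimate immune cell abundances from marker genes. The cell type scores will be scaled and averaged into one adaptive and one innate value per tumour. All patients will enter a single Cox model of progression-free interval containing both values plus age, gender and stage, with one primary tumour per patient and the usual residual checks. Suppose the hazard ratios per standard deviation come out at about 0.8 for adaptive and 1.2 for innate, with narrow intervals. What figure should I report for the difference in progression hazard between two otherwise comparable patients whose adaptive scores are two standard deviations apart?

The arithmetic gives 0.8 squared, or 0.64, a 36% lower hazard. But are those patients otherwise comparable? Your model omits cancer type, and types differ greatly in both immune scores and progression rates, even at the same stage. Glioblastoma, for example, is lymphocyte-poor and progresses quickly. The pooled ratio therefore mixes differences between cancers with differences between patients who have the same cancer. The within-type association could be weaker, stronger or reversed in some types, and narrow intervals offer no protection.

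Don't headline 36%. Refit the model stratified by cancer type, check how the association varies across types, and report the square of that adaptive hazard ratio, squaring its confidence limits too.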